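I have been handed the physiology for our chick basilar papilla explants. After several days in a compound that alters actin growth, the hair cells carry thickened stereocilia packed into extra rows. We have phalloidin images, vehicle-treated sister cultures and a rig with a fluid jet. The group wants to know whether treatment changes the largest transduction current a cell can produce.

Normally I would turn up the sinusoid until the current plateaued, but these crowded bundles may move poorly and come apart before every row responds. I could blame the compound for a shortfall caused by my stimulus.

Instead I will find a drive that leaves bundles cohesive, hold it there, and deliver a burst, a step toward the tall edge, and a matching burst. My first guesses are five 50 Hz cycles and a 100 ms step at a quarter of peak drive. Pilots will decide whether the step continues through burst two, and both groups will get that timing. I will enlarge only the step, stopping once the second response levels off.

Dividing the second mean peak-to-peak current by the first tells me what happened. Above one suggests current the sinusoid missed, near one with flat peaks supports saturation, and below one suggests adaptation, rundown or damage. My estimate is the largest reproducible current from an intact bundle, a lower bound if unsaturated.

The evidence is thin and comes from mice, so I need step-free pairs to check that repetition alone adds nothing.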